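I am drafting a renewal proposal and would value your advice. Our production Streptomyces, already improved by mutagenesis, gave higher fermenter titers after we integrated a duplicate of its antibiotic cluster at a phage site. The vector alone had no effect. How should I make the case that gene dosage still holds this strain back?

Titers from such strains reflect an extra copy and a new chromosomal position together. Position alone can sometimes supply the whole gain, and sometimes supplies none, so your vector control cannot establish dosage. Propose removing the native cluster, confirming that production ceases, and installing exactly one copy at that phage site. Run independent clones against your current strains. Claim dosage if they match the vector control while the duplicate strain stays ahead. If they match the duplicate strain, relocation is sufficient. Reports are few and conflicting, so verify this in your own lineage.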